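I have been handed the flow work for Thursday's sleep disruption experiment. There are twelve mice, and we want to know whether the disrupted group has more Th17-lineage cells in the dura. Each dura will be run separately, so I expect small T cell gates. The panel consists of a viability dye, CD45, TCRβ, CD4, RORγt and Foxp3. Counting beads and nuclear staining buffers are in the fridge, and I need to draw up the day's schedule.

A hasty schedule would treat "Th17" as meaning cytokine staining and add four hours of culture that this experiment does not need. That could cost cells and alter markers, since PMA lowers surface CD4.

When does processing order matter for dura? It matters when cells must be stimulated to reveal cytokines. Stimulating them after digestion reportedly gives poorer viability, although that is one lab's unquantified observation. If IL-17A were on my panel, I would stimulate the whole membrane and digest it afterwards.

My intracellular targets, however, are RORγt and Foxp3. Both are transcription factors that stain without stimulation, so I can go straight to digestion as usual.

I will collect the duras in ice-cold PBS and give them 30 minutes at 37°C in 2.5 mg/mL collagenase D with 125 µg/mL DNase I. After dissociating, filtering and washing, I will stain for viability and surface markers, then use the nuclear buffers for the two transcription factors. With the beads, I can report live RORγt+ Foxp3− CD4+ T cells per dura.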